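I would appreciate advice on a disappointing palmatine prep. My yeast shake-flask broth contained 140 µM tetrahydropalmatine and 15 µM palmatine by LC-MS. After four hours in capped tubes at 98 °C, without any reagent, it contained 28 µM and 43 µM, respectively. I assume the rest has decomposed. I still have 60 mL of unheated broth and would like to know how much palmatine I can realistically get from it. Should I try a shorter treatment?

Try a much longer one. Tetrahydropalmatine must lose four electrons to become palmatine, but it stops registering as substrate after the first chemical step. Much of your missing material is probably partway through, and continuing to 36 hours can raise product roughly fourfold.

1. Remeasure the unheated broth for substrate (S0) and palmatine (P0), in case storage has changed them.

2. Extend your palmatine standards to cover complete conversion. With your present values, that is 140 + 15 = 155 µM.

3. Prepare three capped tubes per time point, all with the same liquid volume and air space. Hold them at 98 °C and remove sets at 4, 12, 24, 36 and 48 hours.

4. Measure remaining substrate (S) and palmatine (P). Work out consumption as 1 − S/S0, net yield as (P − P0)/S0 and unaccounted material as S0 − S − (P − P0). You currently have 80% consumption, 20% net yield and 84 µM unaccounted for. Regard those 84 µM as possible palmatine.

5. Compare the later palmatine gains with the substrate losses over the same intervals. Your leftover substrate could supply only 28 µM more, so a larger gain points to a store of intermediates. You can also look for dihydro forms at m/z 354.

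6. Let palmatine decide when you finish, which matters more than anything else here. Stop when sets taken about twelve hours apart show no rise beyond replicate error, and continue past 48 hours if necessary. One extra hour can hide a slow climb.

7. Write off the remaining deficit only after palmatine has flattened or begun to fall.

I cannot promise a final figure, because net yields run from around a third to around 80% for reasons that have not been tested. The intermediate explanation is also an inference, which step 5 lets you check.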